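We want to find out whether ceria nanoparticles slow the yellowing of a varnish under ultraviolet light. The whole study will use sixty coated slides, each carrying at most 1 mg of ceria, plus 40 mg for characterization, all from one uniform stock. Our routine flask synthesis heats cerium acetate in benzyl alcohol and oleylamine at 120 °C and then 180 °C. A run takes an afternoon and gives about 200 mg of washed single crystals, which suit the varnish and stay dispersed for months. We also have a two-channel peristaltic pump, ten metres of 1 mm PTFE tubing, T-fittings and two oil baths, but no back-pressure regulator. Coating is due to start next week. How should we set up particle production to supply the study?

Sixty slides at no more than 1 mg each, plus 40 mg for characterization, come to at most 100 mg. One flask run gives about 200 mg, so a single afternoon should supply the study twice over, with particles already known to suit the varnish.

The pump and tubing make continuous flow possible, so I ask what it would buy. Its attractions are throughput and consistency over long production, but there is no variation between batches when every slide draws on the same one. Flow would also change the heating history, and possibly the particles. Benzyl alcohol stays below its boiling point at 180 °C, but water from the precursor or the reaction could form bubbles without back pressure and disturb the residence time. Sorting that out could easily consume the week.

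Ageing of the stock during coating seems unlikely to matter, since the dispersion lasts for months. Handling losses deserve a thought, but 100 mg to spare should cover ordinary transfers and leftover varnish if the mixing volumes are kept modest.

What could affect the yellowing comparison is whatever enters the varnish along with the ceria. The treated slides receive carrier solvent and some oleylamine, and amines can discolour as they oxidise. The routine washing should remove most free amine, while the bound layer is part of the additive being tested. A flow reactor would use the same chemistry anyway, so this gives me no reason to change production. Extra solvent could alter film thickness, but that is easy to equalise.

I would run the routine flask synthesis once this week, wash as usual, and disperse the entire product as one stock for both characterization and coating, leaving the pump on the shelf. I would dry and weigh a small aliquot to confirm the concentration and total yield, and give the control varnish the same amount of carrier solvent. I am very confident that this will supply the study in time for next week.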